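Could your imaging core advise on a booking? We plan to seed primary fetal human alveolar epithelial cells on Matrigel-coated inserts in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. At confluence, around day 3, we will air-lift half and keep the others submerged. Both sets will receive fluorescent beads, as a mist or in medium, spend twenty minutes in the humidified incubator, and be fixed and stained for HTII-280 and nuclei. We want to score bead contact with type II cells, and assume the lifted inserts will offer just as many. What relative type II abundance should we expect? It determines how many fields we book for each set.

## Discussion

What could make the two sets differ? They share cells, coating and medium until confluence, so they should reach the split with the same type II fraction. Could air exposure then change it? Over days it could shift differentiation, and I would hesitate to predict that in fetal cells. But as I read your schedule, you lift, add beads and fix twenty minutes later. That is far too short for meaningful division or a change of cell fate.

Could the cells stay but lose their marker? HTII-280 sits on the apical membrane, so drying or surface damage could affect staining. Yet the incubator is humidified, the inserts are fed from below, and the exposure is brief. I think that risk is small. Could type II cells be selectively washed away? Both sets go through the same fixation and staining, and a gentle mist should not strip a confluent layer.

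What about the three days before the split? Cells can lose type II features on a flat surface, even in supportive medium, and fetal preparations vary in maturity. The absolute HTII-280 fraction could therefore be modest. That would affect both sets equally, though.

Where do the beads go? Mist lands directly on the surface, while suspended beads must settle or diffuse, and many may leave with the medium. Contact counts may therefore differ considerably. That is part of what you are measuring, and it does not change how many type II cells are available to score.

So I expect a type II ratio close to one to one, and I am fairly confident provided the beads follow the lift promptly as described. Go ahead and book equal numbers of fields. To set that number, I would stain one spare insert at confluence and divide your target cell count by the positive cells per field.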